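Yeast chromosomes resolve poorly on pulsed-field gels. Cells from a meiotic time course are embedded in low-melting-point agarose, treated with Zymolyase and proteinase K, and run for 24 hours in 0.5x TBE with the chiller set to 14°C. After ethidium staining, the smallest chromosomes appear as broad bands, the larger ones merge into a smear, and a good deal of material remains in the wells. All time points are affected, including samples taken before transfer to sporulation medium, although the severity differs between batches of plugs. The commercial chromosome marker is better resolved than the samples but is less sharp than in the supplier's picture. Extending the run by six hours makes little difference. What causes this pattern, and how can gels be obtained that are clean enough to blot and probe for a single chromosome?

The main problem is most likely the plugs, since severity follows the batch and premeiotic samples are affected. The slightly soft marker suggests a smaller contribution from the run. In order of likelihood, the causes are:

- Incomplete spheroplasting or digestion traps DNA in the wells. Use fresh Zymolyase 100T at about 0.5 to 1 mg/ml with reducing agent for 1 to 2 hours at 37°C. Follow with 1 mg/ml proteinase K in 0.5 M EDTA and 1% sarkosyl at 50°C for 24 to 48 hours, replacing it once. Wash at least four times for 30 minutes in TE.
- Overloading broadens and merges bands. Aim for about 5 × 10⁷ diploid cells per 90 µl plug, evenly suspended, and load a 1 to 2 mm slice.
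- Degradation preferentially destroys large chromosomes. Wash harvested cells in cold 50 mM EDTA, embed promptly, and keep EDTA present throughout.
- Unsuitable switching compresses large chromosomes, which extra hours cannot fix. On a CHEF system, use 1% pulsed-field agarose, 6 V/cm, 120° and a 60 to 120 second ramp for 24 hours. Use fresh buffer, check circulation, and measure the tank temperature, which can exceed the chiller setting.

One gel under those conditions should distinguish them. Run the marker beside full, half and quarter slices from a bad batch, plus a slice redigested with proteinase K. Sharper thin slices indicate overloading, and improvement after redigestion indicates residual protein. Persistent well signal with faint lanes suggests intact walls, while a low smear with missing large chromosomes indicates degradation and requires new plugs. If the marker stays fuzzy, try a fresh one and inspect the electrodes.

Before another time course, practice on vegetative cells, checking microscopically that a Zymolyase-treated aliquot lyses in 1% SDS. If trouble persists, run another lab's proven plugs alongside yours.

Some well signal is normal, so blot once the bands are discrete. Depurinate in 0.25 M HCl for 15 minutes, then transfer in alkali to charged nylon for at least 24 hours.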